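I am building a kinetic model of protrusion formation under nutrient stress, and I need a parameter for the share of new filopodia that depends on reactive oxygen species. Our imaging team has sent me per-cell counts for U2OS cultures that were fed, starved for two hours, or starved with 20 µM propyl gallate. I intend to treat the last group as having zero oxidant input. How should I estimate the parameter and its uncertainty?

You need another condition first, because the gallate group probably has increased oxidant input. The compound seems to imitate superoxide dismutase, producing extracellular H₂O₂ that promotes filopodia. Your calculation could give a negative share, or zero if you constrain the fit.

Ask the team to run fed cells, starved cells, and cells starved with 60 µg/mL catalase side by side for two hours. Then use:

Share = (starved − starved with catalase) / (starved − fed).

Calculate this from the mean counts of each independent experiment, and take your uncertainty from the variation between experiments.

Request two supporting checks. Fed cells given 0.2 mM H₂O₂ for two hours should gain filopodia. Propyl gallate, tested against matched ethanol, should leave fed cells alone and produce an increase in starved cells that catalase removes.

Label the parameter as dependence on extracellular H₂O₂, since the remainder could include intracellular ROS. Model length separately. The gallate effect rests on sparse evidence, so fit its size from your own counts.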